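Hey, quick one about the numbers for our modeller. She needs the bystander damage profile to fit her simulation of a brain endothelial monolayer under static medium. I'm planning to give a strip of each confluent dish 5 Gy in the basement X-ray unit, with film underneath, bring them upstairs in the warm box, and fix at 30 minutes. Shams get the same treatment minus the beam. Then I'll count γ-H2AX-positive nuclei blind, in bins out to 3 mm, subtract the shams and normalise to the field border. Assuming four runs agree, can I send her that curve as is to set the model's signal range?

Could scattered X-rays mimic a bystander tail? Near the edge they could, but the film shows where direct dose ends. Could handling cause damage by itself? The shams cover that, and blind counting covers scoring bias. Thirty minutes is reasonable for γ-H2AX, provided she models that same time point.

What are the irradiated cells doing in the meantime? They can signal through junctions, and they can release factors into the medium above the strip. How far would those spread in still liquid? A small molecule diffuses roughly one to two millimetres in half an hour. A protein manages about half a millimetre. That is the very scale being measured.

But is the liquid still? No. The dishes get lifted and carried upstairs while the signal is being released. Even gentle sloshing can shift medium by millimetres in seconds. That could carry factors into distant bins and stretch the curve. It could also dilute them below an effective level and shorten it. Signalling through junctions would be much less affected, but I don't know which route dominates here.

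Do the shams correct for this? They take the same trip, but they have no irradiated strip releasing anything to be spread. Normalising to the border only rescales the height. And four runs with the same walk could agree well while sharing the same distortion.

So I would not send the curve as is to set a range under static medium. I am confident that carrying moves the medium, though unsure how much it changes the profile. Keep the dishes warm and unmoved in the unit for the full thirty minutes, and fix them there, with shams treated alike. Include a carried set for comparison. If the profiles match, she can use either. If they differ, send her the one from the unmoved dishes, along with the film dose profile.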